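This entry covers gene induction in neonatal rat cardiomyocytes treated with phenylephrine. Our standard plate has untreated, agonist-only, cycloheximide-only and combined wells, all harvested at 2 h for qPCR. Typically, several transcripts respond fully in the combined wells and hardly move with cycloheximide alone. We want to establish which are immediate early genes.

1. Record these transcripts as unresolved. Early inhibition can disappear by 2 h, even when cycloheximide alone does little.
2. Repeat all four conditions at each transcript's first rise, usually 0.5 or 1 h, before RNA can catch up.
3. Calculate 1 − (combined − untreated)/(agonist − untreated) from linear values to measure the induction lost.
4. Treat an early loss of 20–80% as probable second phase, since full induction apparently needs new protein. Reserve immediate early for losses below 20% from onset onward.
5. Inspect the time plots, because these cutoffs are conventions based on limited evidence.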